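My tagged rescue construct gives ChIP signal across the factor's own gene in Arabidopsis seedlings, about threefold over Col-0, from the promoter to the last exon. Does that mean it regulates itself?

Not on that evidence. An even threefold signal from promoter to last exon most likely reflects extra copies of your construct. T-DNAs often insert in multiples, so that region contributes more background DNA than it does in Col-0. Real transcription factor binding usually gives a localised peak.

The quickest test is qPCR on input DNA from both lines, comparing the gene with a single-copy locus. If the input is also about threefold higher, you have your explanation. Signal that stops at the construct's boundaries points the same way. Reanalyse the IP against the tagged line's own input, and look for a summit above neighbouring and negative regions.

If broad enrichment survives, it may be the nonspecific signal common at highly transcribed genes. Check a few unrelated active genes, or a line expressing the nuclear tag alone.

If a distinct peak remains, test whether it matters. Induce the factor, for example as a GR fusion with dexamethasone, with and without cycloheximide, and measure the endogenous transcript after two to four hours using primers that exclude the transgene. Losing that response when you mutate the site in a promoter reporter would make a good case for autoregulation.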